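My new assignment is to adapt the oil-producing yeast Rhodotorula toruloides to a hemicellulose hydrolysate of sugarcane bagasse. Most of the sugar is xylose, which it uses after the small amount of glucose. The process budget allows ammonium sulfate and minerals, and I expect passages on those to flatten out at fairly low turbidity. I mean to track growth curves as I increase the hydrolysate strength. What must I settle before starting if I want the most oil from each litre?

Most of the oil has to come from the sugar used last, and my cultures may stop while still thin. That combination bothers me. Xylose-engineered Saccharomyces evolved in acidic sulfite liquor on urea and minerals can turn out tolerant and still leave nearly all its xylose, even when given yeast extract later. Evolving it to high density with extract yields some lines that use xylose on the cheap nutrients. I can't assume that carries over to Rhodotorula on bagasse, but shorter lags alone wouldn't tell me if it did.

So I need sugar measurements first. I'll grow the parent at the highest strength it withstands, with either the budget nutrients or yeast extract, and assay xylose when I would normally transfer. If the budget cultures exhaust it, and keep doing so at each increase, they stay.

Failing that, I'll include several lines with 10 g/L extract and transfer them dense, borrowing an OD600 of about 20 as my starting target. Either way, only isolates that consume xylose in strong hydrolysate, on budget nutrients at process pH, will go on to lipid assays.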